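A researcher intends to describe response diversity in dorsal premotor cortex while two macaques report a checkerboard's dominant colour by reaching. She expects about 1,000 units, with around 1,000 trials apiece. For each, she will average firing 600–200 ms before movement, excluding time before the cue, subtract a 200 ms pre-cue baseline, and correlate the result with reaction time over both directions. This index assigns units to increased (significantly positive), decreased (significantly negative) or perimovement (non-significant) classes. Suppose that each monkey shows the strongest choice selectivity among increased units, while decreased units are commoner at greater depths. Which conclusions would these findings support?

The first question is whether the index tracks real firing patterns. On slow trials, the pre-movement window falls later after the cue, so a neuron with a sustained rise has had longer to climb and gives a positive correlation. A suppressed neuron gives a negative one, while a neuron active only around movement gives little. The index thus has a sensible physiological meaning, and about 1,000 trials allow correlations of roughly 0.06 to be detected.

A single index could still impose boundaries on a continuum, and the non-significant class may include unresponsive or mixed units. That limits what the labels mean, but it is unlikely to manufacture these findings. The index uses neither depth nor the left–right contrast. Firing-rate differences could influence classification, but with so many trials, missed effects should mostly be weak ones. Average firing traces would readily confirm the labels.

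The findings would support the conclusion that dorsal premotor responses are diverse and organised: units with rising pre-movement activity carry the strongest choice signal, and suppressed units are more frequent at depth in both animals. They would not establish three discrete cell types, exact laminar identities or a causal role in the decision.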